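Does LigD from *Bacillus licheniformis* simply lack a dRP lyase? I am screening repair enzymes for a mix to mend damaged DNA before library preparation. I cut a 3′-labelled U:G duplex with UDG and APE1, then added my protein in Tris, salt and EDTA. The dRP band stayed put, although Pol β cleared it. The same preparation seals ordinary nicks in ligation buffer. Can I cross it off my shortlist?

Leaving out metal and nucleotides is customary because lyase chemistry needs neither, but it also stops gap filling. Your substrate lacks one nucleotide beside the dRP, and the related *B. subtilis* enzyme shows essentially no release until that position is occupied. Pol β has no such need, so your control cannot validate this negative.

Repeat with about 0.6 mM MnCl₂ and no excess EDTA. Since your template base is G, compare 10 µM dCTP, 10 µM CTP and no nucleotide. Try 60 nM protein at 30°C for 30 minutes, titrating if your label is fluorescent. Finish with 100 mM fresh NaBH₄ on ice and 20% urea-PAGE.

Score (5′-phosphate + adenylated + ligated)/(all three + remaining dRP), using protein-free lanes to correct for decay and uncut duplex. Check that the sealed strand survives alkali, since ligation straight onto dRP would recreate an abasic site in your libraries.

Dependence on filling has been seen in only one LigD, so yours may differ. If release appears only with nucleotide, keep the candidate and supply nucleotides in your mix.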